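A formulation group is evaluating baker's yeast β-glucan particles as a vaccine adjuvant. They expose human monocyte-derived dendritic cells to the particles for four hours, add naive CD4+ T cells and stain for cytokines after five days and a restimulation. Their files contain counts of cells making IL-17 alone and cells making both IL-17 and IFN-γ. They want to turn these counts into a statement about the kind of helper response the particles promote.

First repeat the assay with dendritic cells primed for 48 h beside short-primed cells from the same donors. The need follows from how the counts arise.

Let D be the double-positive count and S the IL-17-only count. The co-producer fraction is F = D/(D + S). Active TGF-β favors S over D, so F can change while D + S stays constant. Report both F and total IL-17+ frequency.

Dectin-1 supplies that activity indirectly. It induces IFN-β, which induces integrin β8, which works with MMP14 to release active TGF-β. The integrin appears around 8 h and peaks around 16 h. T cells introduced at four hours therefore probably begin responding without this restraint, and later culture does not compensate. Thus F depends on the schedule as well as the particles, enough to reverse which population dominates.

Two predictions follow. Active TGF-β1 at 20 ng/ml should lower F after short priming, and TGF-β receptor II antibody at 5 µg/ml should raise it after long priming. Test both. These timings rest on limited work with other dectin-1 stimuli, so follow your particles' TGF-β activation with reporter cells.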